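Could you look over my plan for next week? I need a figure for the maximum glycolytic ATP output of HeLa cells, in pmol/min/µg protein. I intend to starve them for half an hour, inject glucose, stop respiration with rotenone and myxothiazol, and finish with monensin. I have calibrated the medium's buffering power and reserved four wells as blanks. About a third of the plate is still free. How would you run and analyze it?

Cells given that cocktail can appear glycolytic even when they have received no sugar. With respiration stopped, the CO₂ correction is zero, so this unexplained signal gets counted as ATP. It could be around a sixth of your answer, although that may not carry over to HeLa.

Fill the spare wells with cells on glutamine alone and pyruvate alone, keeping starvation and injections identical. Use their readings after monensin, since earlier ones may show nothing.

For all wells, subtract blanks, divide by that medium's buffering power, assign one ATP per proton and normalize to protein. Present the glucose value G, each sugar-free value B, and their ratio B/G. Add G − B from each run as a sensitivity estimate, and work out any derived index both ways.

Because you want an absolute figure, also assay lactate over the same window in glucose and glutamine wells. If acid outruns lactate by roughly B with glucose, the lower estimate gains support. If they match, favor G.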